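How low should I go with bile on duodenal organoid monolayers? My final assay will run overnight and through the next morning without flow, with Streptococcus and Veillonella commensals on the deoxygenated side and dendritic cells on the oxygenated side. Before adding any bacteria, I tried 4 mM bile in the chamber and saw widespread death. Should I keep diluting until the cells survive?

Diluting until sterile wells survive is the standard move, but it can exclude the dose that works. Hypoxic monolayers may die with bile alone, break down with commensals alone, and stay healthy with both. Test 0, 2, 4 and 8 mM in your fully assembled assay, alongside sterile counterparts. Keep the dose closest to 4 mM whose inoculated wells match hypoxic no-bile, no-bacteria wells for live/dead staining and permeability, within replicate scatter. Failing single-component controls do not veto it. This rests on little evidence, so verify it with your own donor and strains.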